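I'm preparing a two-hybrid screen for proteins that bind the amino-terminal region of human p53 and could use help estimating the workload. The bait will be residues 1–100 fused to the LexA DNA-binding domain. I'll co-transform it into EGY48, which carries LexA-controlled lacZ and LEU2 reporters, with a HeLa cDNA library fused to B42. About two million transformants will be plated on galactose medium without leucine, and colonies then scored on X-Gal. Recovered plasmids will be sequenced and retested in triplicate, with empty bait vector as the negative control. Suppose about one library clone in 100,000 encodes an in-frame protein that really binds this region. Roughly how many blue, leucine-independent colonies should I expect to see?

Let's start with the arithmetic. Two million transformants at one true binder per 100,000 gives about 20 colonies, provided the reporters stay off until a prey brings in B42.

So we have to ask whether the bait can switch them on alone. Residues 1–100 of p53 contain its acidic transactivation domains, within roughly the first 60 residues, and these work strongly in yeast. Fusing them to LexA builds a complete transcription factor. Activation in just one cell per 10,000 would already give 200 false colonies, and here we expect it in essentially every cell carrying the bait. Both LEU2 and lacZ respond to LexA-bound activators, so scoring both gives us no protection.

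Would this background cancel against our control? Empty bait vector lacks the partner-binding surface, but it also lacks the activation domain. Irrelevant preys would therefore be positive with p53 and negative with empty vector, looking reproducibly specific. The control we need is LexA–p53 with empty prey vector.

We should expect nearly all two million transformants to be leucine-independent and blue, probably as a lawn, with the 20 or so real binders indistinguishable among them. Before using the library, we should test the bait with empty prey, including on glucose, where prey expression is off. Deleting or mutating the activation domains could quiet it, but would lose partners such as MDM2. To keep this region intact, we should use a non-transcriptional readout, such as Sos recruitment, or affinity pull-down with mass spectrometry.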